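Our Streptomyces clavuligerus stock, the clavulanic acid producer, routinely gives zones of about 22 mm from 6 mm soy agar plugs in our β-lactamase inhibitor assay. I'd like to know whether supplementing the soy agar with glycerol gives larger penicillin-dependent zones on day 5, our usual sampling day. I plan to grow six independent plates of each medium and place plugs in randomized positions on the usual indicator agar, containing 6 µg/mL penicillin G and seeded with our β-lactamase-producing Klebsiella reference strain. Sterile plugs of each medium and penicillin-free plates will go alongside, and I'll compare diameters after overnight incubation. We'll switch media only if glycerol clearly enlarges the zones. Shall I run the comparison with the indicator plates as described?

Your strain can make antibiotics besides clavulanic acid, including cephamycin C, and glycerol could shift their production. A larger zone might therefore reflect direct killing, but your penicillin-free plates will reveal that. Other β-lactamase inhibitors could contribute too, although they would still count toward the penicillin-dependent zones you are asking about.

The penicillin needs to spare the lawn while killing cells whose β-lactamase is blocked. Although 6 µg/mL might look low for Klebsiella, your routine 22 mm zones show that this indicator system gives a readable response, with room for it to grow or shrink.

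Glycerol itself will travel with the plugs, and Klebsiella can use it as food, potentially changing growth and local acidity. Sterile plugs will show whether unconsumed glycerol, or anything in the soy agar, visibly affects the lawn. They would not fully reveal a subtle change in sensitivity to the inhibitor. However, the producer has five days to consume glycerol, and spreading from a 6 mm plug across a 22 mm zone dilutes the remainder roughly thirteenfold at similar agar depths, with less still at the edge. That edge is also largely set in the first hours, before the lawn is dense enough to make much acid. I would expect any such effect to be small beside the clear enlargement you require, and the same dilution limits the effect of differences in plug pH.

Glycerol may also change biomass or move the production peak to another day. That would matter for a claim about yield per cell or maximum yield, but you are choosing a medium for day 5. Six independent plates per medium and randomized positions address culture variation and uneven indicator agar.

Yes, run the comparison with the indicator plates as described.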